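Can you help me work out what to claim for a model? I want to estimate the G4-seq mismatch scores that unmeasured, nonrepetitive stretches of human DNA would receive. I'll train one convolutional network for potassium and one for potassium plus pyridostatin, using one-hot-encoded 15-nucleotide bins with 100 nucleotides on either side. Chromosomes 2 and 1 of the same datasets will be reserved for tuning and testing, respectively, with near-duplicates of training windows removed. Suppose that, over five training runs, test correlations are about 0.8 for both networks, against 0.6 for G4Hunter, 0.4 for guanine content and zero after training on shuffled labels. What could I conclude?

The evaluation matches your intended use. Chromosome 1 plays no part in training or tuning, near-duplicates are removed, and five runs show that the result is stable. Shuffled labels give the expected null, while the baselines show that the networks capture more than guanine content or G4Hunter's scoring rule.

Could some of that advantage come from learning quirks of the G4-seq protocol? It could, and that would matter if you were claiming to predict folding in cells. Your target, however, is the score that G4-seq would return. Any reproducible, sequence-dependent bias is part of that score, so learning it makes your estimates better.

You can conclude that both networks predict G4-seq mismatch scores for unseen, nonrepetitive human sequence under their respective conditions, with correlations of about 0.8, clearly ahead of G4Hunter at 0.6. If these are Pearson correlations, that is roughly 64% of the variance against 36%. Using the networks to estimate scores for comparable unmeasured stretches is justified.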